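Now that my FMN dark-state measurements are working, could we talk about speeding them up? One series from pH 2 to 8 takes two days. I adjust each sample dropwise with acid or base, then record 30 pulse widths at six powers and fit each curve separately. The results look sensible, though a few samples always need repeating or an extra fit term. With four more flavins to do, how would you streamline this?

I would replace the dropwise adjustment with premade buffers first. It removes the slowest manual step, and pH drift or variable chloride, which can quench flavins, may explain your repeats.

1. Prepare citrate-phosphate buffers, using phosphate alone at pH 2, at about 10 mM and matched ionic strength. Dilute flavin stock 1:100 into each under dim light. Compare one pH at half the buffer strength and against your old data, since buffers can alter the kinetics. If citrate interferes, use phosphate and acetate.

2. Start with whole pH units, adding half steps only where the parameters change.

3. Try 15 logarithmically spaced pulse widths at three powers spanning your range. Test this first by thinning your FMN data and checking that the rates agree within their uncertainties.

4. Fit all powers at each pH globally, with shared rate constants and one kinetic model. Extra terms needed only at high power suggest bleaching, while those clustering near a pKa may be real. A microsecond rise in weakly buffered acid could be slow, light-driven proton exchange masking the triplet, though this is uncertain for flavins. If you see one, try up to about 40 mM buffer at the same pH to speed the exchange, and check at your highest power that the rise vanishes.

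5. Automate acquisition and fitting, repeating a short reference pulse throughout so that you catch bleaching while the sample is still mounted.

A series should then fit within a day. For each new flavin, run the full grid at one pH before cutting down, especially for FAD, whose pH-dependent stacking may need another state.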